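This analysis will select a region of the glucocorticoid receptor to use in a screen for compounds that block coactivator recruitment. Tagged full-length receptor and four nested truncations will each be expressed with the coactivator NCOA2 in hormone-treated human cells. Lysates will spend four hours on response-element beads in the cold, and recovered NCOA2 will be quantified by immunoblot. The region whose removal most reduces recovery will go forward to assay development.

A truncation that degrades during binding could send the screen after the wrong region, since cold and standard cocktails may leave proteasomes active. We will therefore add fresh MG-132 at 20 µg/mL, alongside the cocktail, to every lysate and binding buffer. As evidence for this precaution is narrow, we will pilot it against DMSO, blotting whole reactions with beads before and after incubation. Regions will be ranked, using background-subtracted bound/input NCOA2, only when final/starting signal is near one for every bait and the coactivator. Otherwise, we will shorten binding or adjust the inhibitors.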